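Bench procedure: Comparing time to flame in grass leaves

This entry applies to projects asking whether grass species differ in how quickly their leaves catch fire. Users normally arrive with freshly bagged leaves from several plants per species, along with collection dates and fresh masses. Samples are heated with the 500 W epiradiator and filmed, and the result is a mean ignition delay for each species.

Thin leaves heat so rapidly that contact with the disc can ignite them at once, erasing species differences. Measurable delays, roughly 1–4 s, depend on milder heating.

1. Clamp 2-mm mesh about 1 cm over the disc to carry the leaves. This step matters most.
2. Confirm 370–400 °C at the empty mesh by thermocouple, under steady vertical airflow of 0.1 m/s, so exposure is repeatable.
3. Weigh 0.2 g of 2-cm segments, because smaller loads may not light and larger ones pile up.
4. Pilot the driest, thinnest and wettest, thickest material, since these settings are not widely validated. Raise the mesh for immediate ignition, lower it for smouldering alone, then secure it.
5. Count frames from placement to flame at 25 per second. Delays clustered near the timing limit cannot separate species.
6. Run both fresh leaves (sealed, 48 hours at most) and dried leaves (70 °C, 48 hours at least), because moisture can drive rankings.
7. Report results as leaf ignitability, since whole plants may burn differently.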